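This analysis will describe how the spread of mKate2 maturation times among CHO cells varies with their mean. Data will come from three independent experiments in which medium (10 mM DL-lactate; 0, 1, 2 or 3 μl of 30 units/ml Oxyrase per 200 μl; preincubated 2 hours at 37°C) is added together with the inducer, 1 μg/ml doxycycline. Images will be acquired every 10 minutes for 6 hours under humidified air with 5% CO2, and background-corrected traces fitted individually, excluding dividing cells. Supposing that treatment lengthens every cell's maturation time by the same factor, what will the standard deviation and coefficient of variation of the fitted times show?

The standard deviation will rise in proportion to the mean, and the coefficient of variation will stay approximately constant. If every cell's maturation time is multiplied by a factor k, both the mean and each cell's distance from it are multiplied by k, which cancels in their ratio. For illustration, a population at 40 ± 8 minutes slowed 1.5-fold would become 60 ± 12 minutes, with a coefficient of variation of 0.20 in both cases.

Oxygen scavenging could also reduce protein production, which would matter if it altered the fitted times. However, the production rate sets the height of a trace, whereas maturation time is obtained from its lag and curvature. A cell making half as much mKate2 gives a dimmer trace with the same time constant, and individual fitting absorbs that difference. To distort the spread, treatment would have to substantially reshape the time course of production or leave too little signal to fit. That is mainly a risk near anoxia, whereas these small volumes are continually resupplied with oxygen from the air, and respiration continues at oxygen levels low enough to slow chromophore oxidation. A change in production is therefore unlikely to overturn the prediction.

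The mean, standard deviation and coefficient of variation will be calculated for each Oxyrase dose within each experiment, with the three experiments serving as replicates. A plot of standard deviation against mean should follow a straight line through the origin, within fitting and sampling error, with a slope equal to the untreated coefficient of variation. A plot of coefficient of variation against mean should be flat. The wider distributions at higher doses will be read as the existing differences among cells stretched over a longer timescale, with no increase in relative variability.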